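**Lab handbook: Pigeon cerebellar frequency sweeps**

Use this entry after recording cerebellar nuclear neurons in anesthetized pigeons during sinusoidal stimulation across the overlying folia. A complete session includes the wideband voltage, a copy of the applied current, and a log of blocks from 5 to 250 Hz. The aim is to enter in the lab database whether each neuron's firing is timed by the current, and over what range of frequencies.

1. **Remove a moving cycle-averaged artifact template before sorting.** A notch filter spares harmonics, which can imitate locking. Overlay spike waveforms from different phases, and look for dropouts at both current extremes.

2. **Make a phase histogram for every block.** Purkinje cells on facing sides of a fold can respond to opposite current directions. Their targets may therefore show two peaks half a cycle apart at some frequencies and one peak at others.

3. **Always calculate two phase-locking values. This step matters most.** For N spike phases θ, use PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))|. Equal peaks at 70° and 250° cancel in PLV1 however sharp they are. After doubling, both lie at 140°, so PLV2 detects them.

4. **Mark the block responsive if the higher value exceeds 4.2/√N.** Using PLV1 alone can leave a false gap in a neuron's range just where it locks best. The threshold sits well above the 1% chance level for the higher value, about 2.3/√N with independent spikes, leaving room for multiple frequencies. Repeat with other thresholds to check that the conclusions are stable.

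5. **Rescore with deliberately wrong cycle lengths.** Choose ones unrelated to the stimulus and its harmonics. This reveals the actual chance level, which bursting can inflate.

6. **Enter a responsive block as bimodal only if PLV2 is greater than PLV1.** A lone sharp peak can also make PLV2 significant. The entry records shape only, because weak locking can conceal unequal opposing inputs.

7. **Follow each peak across frequencies.** The slope of unwrapped phase, in radians per hertz, divided by 2π estimates the delay. An implausible delay is a reason to revisit step 1.

8. **Save both tuning curves and the proportion of bimodal cells.** Their heights are not interchangeable, as an equal PLV2 requires peaks of half the width. Run the whole sweep this way, because the tendency toward double peaks near 100 Hz in rat thalamus may not carry over to birds.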